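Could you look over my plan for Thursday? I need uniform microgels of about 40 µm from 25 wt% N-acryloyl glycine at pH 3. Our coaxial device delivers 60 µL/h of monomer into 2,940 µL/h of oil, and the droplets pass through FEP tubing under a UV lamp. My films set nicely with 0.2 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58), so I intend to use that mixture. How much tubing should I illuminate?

Illuminate 1.0 mL, which gives 20 minutes, but first cut the powder to 0.001 wt%. It is mostly surfactant, and even 0.1 wt% can lower interfacial tension enough to turn steady dripping into irregular jetting, which films cannot reveal. Disperse 10 mg in 10 g of water and use 10 mg of that per gram of aqueous phase. Keep the monomer at 25 wt%, and lengthen the tubing if FTIR shows incomplete cure. The safe upper loading is unknown, so size about 100 particles, aiming for a coefficient of variation below 10%.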